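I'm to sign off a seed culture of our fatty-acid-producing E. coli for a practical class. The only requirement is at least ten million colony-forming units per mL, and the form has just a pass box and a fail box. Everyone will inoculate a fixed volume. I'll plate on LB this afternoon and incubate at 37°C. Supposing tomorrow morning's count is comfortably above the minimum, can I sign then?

With this sort of strain, my first thought is whether the plates will be finished by morning. Some fatty acid producers are reported to keep forming colonies for about five days when the plates go to room temperature after the first night. An early count then understates viability, perhaps unequally between strains. If I were ranking producers or quoting a surviving fraction, I would keep counting until the numbers stopped going up.

Here, though, I only have to show that one culture exceeds a minimum, and I'm supposing that it already does after one night. Late colonies can only add to that count. Nothing appearing on day five could turn a pass into a fail. There is no upper limit to breach, and nobody will use my number to calculate an inoculum volume. The ordinary procedure answers the question.

1. I'll mix the seed culture well and make tenfold serial dilutions in sterile diluent, changing tips at each transfer.

2. I'll spread 0.1 mL of the ten-thousandfold, hundred-thousandfold and millionfold dilutions on duplicate LB plates. One more plate will get diluent alone, as usual.

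3. I'll incubate the plates upside down at 37°C overnight.

4. In the morning, I'll confirm that the diluent plate is clear and count a pair with roughly 30 to 300 colonies each.

5. I'll multiply the mean count by the dilution factor and divide by 0.1 mL. The minimum corresponds to 100 colonies per plate at the ten-thousandfold dilution.

6. I'll enter the result in my notebook as an overnight count, so that it is understood as a lower bound.

A count below the minimum would have given me a reason to keep the plates, since later colonies might close the gap. A count well above it leaves nothing for four more nights to decide. In that case I'll tick the pass box tomorrow morning and release the culture.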